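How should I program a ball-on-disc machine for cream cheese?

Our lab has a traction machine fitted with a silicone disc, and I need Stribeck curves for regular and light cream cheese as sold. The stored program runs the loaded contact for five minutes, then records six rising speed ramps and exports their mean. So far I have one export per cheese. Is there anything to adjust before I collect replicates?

Best answer: Reload with fresh cheese for every replicate and build each product's curve from the opening ramps only, averaged speed by speed. Delete the five-minute preliminary run too. Rubbing appears to break such emulsions and coat the surfaces with fat, lowering friction by an amount that depends on the recipe. Your exports could therefore make the cheeses look misleadingly alike. Keep a separate mean for each subsequent ramp to show how well they withstand shear. The mechanism is unconfirmed, so check whether a stable Newtonian oil drifts similarly on a new disc, which would implicate the surfaces.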